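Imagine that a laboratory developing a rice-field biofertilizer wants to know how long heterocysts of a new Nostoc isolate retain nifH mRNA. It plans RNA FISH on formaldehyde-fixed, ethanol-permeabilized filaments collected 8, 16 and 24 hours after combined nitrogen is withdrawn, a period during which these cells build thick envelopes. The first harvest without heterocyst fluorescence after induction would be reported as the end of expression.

**1. Would a dark final harvest justify that report, and how should sampling change?**

It would not, since heterocyst signal can disappear and then return. With cox2 probes, ethanol-permeabilized Anabaena PCC 7120 heterocysts label up to about 20 hours, fail to label at 24, and label once more at 48. Stopping at the first blank forfeits those later data. For nifH in a new isolate, there might be a similar gap, a shifted one or none. The essential step is therefore a pilot that outlasts any blank, for example with harvests at 8, 16, 20, 24, 36 and 48 hours.

**2. What preparation and controls would make a dark heterocyst interpretable?**

Treat all fixed samples identically with 70% ethanol, allowing one hour at room temperature, 3–5 hours at 4°C, and a further hour at room temperature. This keeps samples comparable, although the Anabaena gap persists under it. Split material from a single culture at about 16, 24 and 48 hours among the nifH probe, a ribosomal RNA probe and buffer without probe. The buffer sample establishes background. If ribosomal signal appears in vegetative cells alone, that time gives no information on heterocyst nifH. If heterocysts show ribosomal signal but no nifH signal, loss of the transcript is plausible and should be confirmed by RT-qPCR.

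**3. Should labeled cells at 48 hours be excluded as newly formed proheterocysts?**

They should be staged without reference to their label. Weak chlorophyll fluorescence points toward a proheterocyst, and a thick envelope in brightfield as well places a cell in the mature class. In Anabaena the late positives include cells with every appearance of maturity, so blanket exclusion would waste useful observations. The laboratory should run its pilot through at least 48 hours and retain labeled, pigment-poor, thick-walled cells in its mature group.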